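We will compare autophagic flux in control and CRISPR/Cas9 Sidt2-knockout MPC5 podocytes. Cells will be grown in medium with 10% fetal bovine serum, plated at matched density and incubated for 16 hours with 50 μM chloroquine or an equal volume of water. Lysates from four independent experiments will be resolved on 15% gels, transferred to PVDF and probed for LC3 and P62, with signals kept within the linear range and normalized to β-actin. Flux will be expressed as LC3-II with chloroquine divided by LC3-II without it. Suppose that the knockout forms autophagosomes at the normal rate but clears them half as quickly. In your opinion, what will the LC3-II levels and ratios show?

Consider what your podocytes experience. In complete medium they make autophagosomes continuously, and LC3-II settles where formation balances removal. If each autophagosome survives twice as long in the knockout, the pool will have roughly doubled before you begin. Chloroquine then enters lysosomes within minutes and raises their pH, and both lines start accumulating LC3-II at about the same rate.

One concern is that some degradation survives the drug. If the block were weak enough for both lines to reach new steady states, with clearance cut by the same fraction, their ratios could converge and hide the defect. That requires substantial continuing turnover, however, and 50 μM is a strong dose that stays present throughout. A modest leak should narrow the difference without reversing it. Checking that 100 μM gives no further accumulation over a few hours would confirm this.

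The other concern is that, by hour sixteen, the cells have swollen lysosomes, may be lipidating LC3 on those membranes, and may be running short of LC3-I. The treated signal is therefore not a clean measure of formation. But these effects should mostly push both lines towards a similar ceiling, leaving the knockout with the larger denominator. They would overturn the result only if the knockout responded much more strongly to the drug, which your premise gives no reason to expect.

I expect about twice as much LC3-II in untreated knockout cells, similar or somewhat higher levels than control after chloroquine, and a lower ratio in the knockout. As a rough illustration, control might go from 1 to 5 and knockout from 2 to 6, giving ratios of 5 and 3. Basal P62 will probably be higher too. Report the levels alongside the ratios, because the lower ratio reflects slower clearance per autophagosome, while the amount passing through at steady state is unchanged.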